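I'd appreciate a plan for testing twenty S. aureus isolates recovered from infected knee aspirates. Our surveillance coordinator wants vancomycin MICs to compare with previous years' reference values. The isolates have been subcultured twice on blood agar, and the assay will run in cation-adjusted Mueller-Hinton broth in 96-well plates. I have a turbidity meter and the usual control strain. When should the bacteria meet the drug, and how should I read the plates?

Most people would start with standard broth microdilution, adding bacteria and drug together, and that is right here.

Dosing time needs special thought when S. aureus grows in synovial fluid. There, shaken cultures form 5–30 µm aggregates in roughly 6 hours and visible clumps by roughly 9, and size may affect killing. Your assay uses subcultured cells in Mueller-Hinton broth, so there is no joint fluid to drive that aggregation. Growing them in the wells before dosing would raise the inoculum and spoil the comparison with earlier years.

1. Prepare twofold vancomycin dilutions in the broth at double the final concentrations, with 50 µl per well. A final range of 0.125–32 µg/ml is suitable.
2. Suspend fresh overnight colonies in saline to 0.5 McFarland.
3. Within 15 minutes, dilute in broth to about 10^6 CFU/ml and add 50 µl per well, giving about 5 × 10^5 CFU/ml.
4. Include drug-free growth wells, uninoculated sterility wells and S. aureus ATCC 29213. Plate a diluted sample from a growth well immediately to check inoculum and purity.
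5. Incubate without shaking at 35°C in air for a full 24 hours.
6. Confirm that the growth wells grew, the sterility wells stayed clear and the control MIC is within its published range.
7. Record the lowest concentration with no visible growth. Interpret it under the standard your surveillance programme uses, and confirm any unusually high value.

Report these as reference broth MICs. If someone later asks about killing within joint fluid, that will need a separate experiment with dosing timed to each aggregate size. Laboratories report mixed timings, so you would check yours by imaging first. Your present request needs no such pilot.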